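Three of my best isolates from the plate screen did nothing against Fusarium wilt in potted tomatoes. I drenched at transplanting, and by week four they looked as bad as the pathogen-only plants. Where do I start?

Start by finding out whether your isolates established on the roots. My best bet is that they were too few or arrived too late, since a drench at transplanting gives them no head start and Fusarium is hard to reach once it is in the xylem. If you still have the plants, plate root washings and root pieces, comparing them with the untreated ones. A marked strain, such as a rifampicin-resistant derivative for bacteria, makes recovery much clearer next time.

For the repeat, treat at sowing, drench a week before transplanting and drench again on the day. Usual rates are about 10⁸ cells per ml for bacteria or 10⁶ to 10⁷ spores per ml for fungi, at 10 to 20 ml per plant. Plate the suspension to confirm it is alive, and sample roots at transplanting and two weeks later.

The next suspect is too much disease pressure. Dipping trimmed roots in concentrated conidia bypasses the very zone your isolates would defend. Mix the pathogen into the potting medium instead, at about 10³, 10⁴ and 10⁵ conidia per gram, looking for a dose that wilts 50 to 70% of controls. Use ten plants per treatment in randomised blocks at 25 to 28 °C, with healthy and pathogen-only controls and ideally a commercial biocontrol product. Score twice weekly, because a single reading at week four can hide a useful delay.

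Poor recovery from roots points to delivery or colonisation, while protection only at the lower doses means the first test was too severe. If they colonise well and still fail under light pressure, they probably only work on agar, which is common because inhibitors made on rich medium may never be made on roots. In that case, rescreen your wider collection directly on seedlings in plug trays. Include isolates that made no inhibition zone, since plates miss those that compete for roots or induce plant resistance.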